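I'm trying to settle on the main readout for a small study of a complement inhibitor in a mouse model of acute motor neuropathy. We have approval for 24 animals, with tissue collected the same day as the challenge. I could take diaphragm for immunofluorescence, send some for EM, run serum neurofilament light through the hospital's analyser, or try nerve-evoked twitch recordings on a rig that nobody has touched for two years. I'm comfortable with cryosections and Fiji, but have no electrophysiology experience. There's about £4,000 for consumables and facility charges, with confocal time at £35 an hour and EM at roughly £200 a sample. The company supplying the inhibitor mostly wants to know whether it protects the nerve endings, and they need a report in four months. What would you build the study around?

I would build it around diaphragm immunofluorescence, which suits your skills, with the percentage of endplates showing normal, continuous neurofilament branches as the primary readout. Within hours of injury, neurofilament can fragment yet still stain, so measuring presence or intensity can hide protection.

1. Use four mice to confirm the injury and staining and set scoring criteria against uninjured tissue, since whether neurofilament fragments or disappears depends on the model. Then use eight inhibitor, eight vehicle and four unchallenged controls, randomised.
2. Stain with bungarotoxin and neurofilament, adding C3c and C5b-9 on adjacent sections to show complement inhibition. Select 100 endplates per mouse on bungarotoxin alone and score them blind as normal, fragmented or absent, checking breaks through the z-stack. Count fragmented terminals as injured, and analyse by mouse.
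3. Allow £1,400 for 40 confocal hours, £1,400 for reagents and £800 for four illustrative EM samples, leaving £400 spare. Fix a strip from every mouse in glutaraldehyde so you can choose later.

Bank serum, since neurofilament light may not rise that quickly and the analyser needs validating for mouse. Add twitch recordings only if an experienced collaborator can run them.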